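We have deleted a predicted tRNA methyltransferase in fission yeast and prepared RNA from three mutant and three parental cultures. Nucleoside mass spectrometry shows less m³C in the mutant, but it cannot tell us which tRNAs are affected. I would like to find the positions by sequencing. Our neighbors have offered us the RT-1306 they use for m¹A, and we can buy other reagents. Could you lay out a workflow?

I would build these libraries with ProtoScript II. You need an enzyme that passes m³C and leaves a wrong base in the cDNA, and it does both well under standard conditions. Its M-MuLV ancestry makes people expect stalling, while RT-1306 sounds ideal for methylated RNA. However, RT-1306 was evolved for m¹A, and that advantage need not transfer. At m³C, expect a similar or slightly stronger mismatch signal from ProtoScript II.

1. Mix a synthetic m³C RNA into each preparation, then ligate the 3′ adapter.
2. Incubate about two-thirds with AlkB D135S for two hours at 25 °C. Make untreated replicates from the remainder.
3. Run ProtoScript II in the manufacturer's buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for one hour. Follow with 16 hours at 35 °C for tRNA, though the separate value of this step is unknown.
4. Join the second adapter to the cDNA so that stalled products are sequenced too.
5. Sort spike-in reads into stops before the site, stops just after copying it, and read-throughs. Score performance as mutated read-throughs divided by the sum of all three classes.
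6. For every cytidine, calculate non-C calls divided by coverage, expecting mostly C-to-T changes. AlkB sensitivity is 1 − (treated rate / untreated rate).
7. Call sites in the parent using at least 20 reads, 20% mutation and 50% sensitivity. Refine these cutoffs from unmodified cytidines and replicate agreement.
8. Look for sites that lose signal in the mutant, beginning with position 32 of serine and threonine tRNAs.

These rates show relative loss, and absolute occupancy needs calibration. Any unfamiliar position needs independent confirmation.

The enzyme preference is not established across sequences, and a buffer with more available magnesium might improve RT-1306. If you accept your neighbors' aliquot, use the score in step 5 to compare both enzymes on the spike-in.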